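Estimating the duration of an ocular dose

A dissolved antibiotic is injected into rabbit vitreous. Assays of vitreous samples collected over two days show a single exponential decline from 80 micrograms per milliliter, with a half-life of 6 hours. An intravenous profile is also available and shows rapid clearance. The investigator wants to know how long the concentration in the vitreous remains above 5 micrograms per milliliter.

Ordinary first-order decay answers this question. Calculate the duration as the half-life multiplied by log2(initial concentration/target concentration). Falling from 80 to 5 takes four halvings, so the answer is 24 hours. This lies within the sampled period and can be checked against the neighboring measurements.

More care is needed when the same data are used to predict plasma concentrations. Drug that has left the vitreous may spend nearly as long again in an intermediate stage, so even a rapidly cleared molecule can peak in blood many hours later than direct transfer predicts. Findings vary among drugs and laboratories. Anyone predicting plasma should check by simulating both direct and delayed entry, sampling early and late, and fitting a transit rate with the independently measured rates fixed.

Here, however, the target concerns the vitreous itself, where concentration was measured directly. Whatever happens to the antibiotic on its onward journey does not alter that observed decline. Neither a transit compartment nor the intravenous profile is needed, and the investigator can report about 24 hours.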